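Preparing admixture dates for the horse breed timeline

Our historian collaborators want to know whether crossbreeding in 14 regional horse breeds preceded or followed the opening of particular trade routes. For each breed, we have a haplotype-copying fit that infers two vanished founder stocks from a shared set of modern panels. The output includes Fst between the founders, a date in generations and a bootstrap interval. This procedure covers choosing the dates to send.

A timeline that accepts every date with divergent founders and a tight interval could put crossbreeding in the wrong period. Dates depend on ancestry tracts, which are resolved through donors, and founder Fst may say almost nothing about that resolution.

1. Exclude fits with almost no minor ancestry assigned, because their Fst is meaningless.
2. Estimate Weir–Cockerham Fst (F) from reconstructed founders a and b to each panel p. Use site-specific counts, since sample sizes vary.
3. Average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across panels. This is Rst, which measures how differently the donors relate to the founders.
4. Order the breeds by Rst. It is a modest diagnostic with no pass mark.
5. For the lowest breeds, check whether both founders share their closest panel, which suggests that a useful donor is missing.
6. Date those breeds by an independent method before sending anything. Their estimates may be much too young, and bootstrapping does not reveal model bias. Evidence for that direction of error is thin, so report any disagreement you find.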